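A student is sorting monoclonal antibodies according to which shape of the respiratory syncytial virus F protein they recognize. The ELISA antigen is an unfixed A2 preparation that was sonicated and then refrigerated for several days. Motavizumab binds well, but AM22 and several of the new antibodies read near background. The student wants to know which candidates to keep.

Question 1. Should the negative candidates be discarded?

Not yet, because their target has probably disappeared. Sonicated stocks can start with little prefusion F, and spontaneous refolding removes nearly all of it within three days at 4 °C. Omitting inactivation does not prevent this.

Question 2. How can the student check?

Titrate virus and stabilized prefusion protein by sandwich ELISA, with noncompeting capture. For each detector, multiply the standard concentration by the sample dilution factor giving the same linear-range absorbance. Divide the prefusion-specific AM22 value by the motavizumab value, which counts both shapes. A low ratio, with AM22 still detecting the standard, indicates refolding.

Question 3. What antigen should replace this stock?

Choose a harvest time by the ratio, starting near 60 hours, and scrape and clarify cold without sonication. Screen that day, or fix immediately for 12–24 hours at room temperature. Try 0.05% formaldehyde, bracketing it because the supporting evidence is thin. Too little allows decay, and too much abolishes both signals. Fixing the old stock restores nothing.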